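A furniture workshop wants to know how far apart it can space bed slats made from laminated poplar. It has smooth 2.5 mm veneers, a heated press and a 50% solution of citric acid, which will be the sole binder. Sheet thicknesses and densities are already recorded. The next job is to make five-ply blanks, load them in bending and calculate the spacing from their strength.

The spacing calculation needs slats whose plies stay together, so build each joint from one coated face and one bare face. Wetting both, as with many glues, risks severe delamination, and the bending figures would then describe failed joints.

Spray 134 g/m² of solution on one side of each joint, dry the sheets, and press at 180 °C in stages peaking at 3 MPa. Confirm at least 1 N/mm² in dry shear before bending anything. The evidence against double coating is only qualitative, so press blanks both ways if you want to check it.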